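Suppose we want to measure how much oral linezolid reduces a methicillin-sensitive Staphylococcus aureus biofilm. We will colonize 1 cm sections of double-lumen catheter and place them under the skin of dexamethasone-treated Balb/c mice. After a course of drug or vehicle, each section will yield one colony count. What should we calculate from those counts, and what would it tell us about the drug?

Each count arises from the bacteria that attached, their growth in the animal, and their losses to host defenses and whatever drug reached them. Vehicle animals share all of this except the drug. The treatment effect is therefore R = V − T, where V and T are the mean log10 CFU of the vehicle and treated groups.

R describes a drug acting on a particular implant, so a value near zero need not mean an inactive drug. Vancomycin can give no reduction in intact sections yet reduce S. aureus on sections split lengthwise. Poor entry into a plugged lumen is one unproven explanation, and variation between runs is another. It follows that we need R for both forms, measured in the same animals.

The starting material must match. Cut sections from one batch and split half before inoculation, opening both lumens. Coat overnight with fetal bovine serum, expose to 10⁶ cells/mL for 90 minutes at 37°C, rinse, and confirm even adhesion by plating spares.

The host must match too. Put both forms in each mouse, in separate pockets, with split sections lumen down on the tissue.

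The biofilm must be established, so begin at the plateau in untreated counts, roughly day 3. Assign several mice each to vehicle, linezolid and a reference, using this single species throughout. One suitable reference is vancomycin, given intraperitoneally at 55 mg/kg twice daily for five days.

Log plugging and orientation at recovery. Since sections in one mouse are not independent, average their log10 CFU by form before taking group means. Calculate R(intact) and R(split) for each drug, and repeat the pilot.

If both linezolid values are near zero, examine dose, susceptibility and biofilm tolerance. If both show a similar reduction, retain intact sections. If R(split) is clearly larger, use split sections and report activity against tissue-exposed biofilm, giving both values of V because a lighter infection could favor the drug.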